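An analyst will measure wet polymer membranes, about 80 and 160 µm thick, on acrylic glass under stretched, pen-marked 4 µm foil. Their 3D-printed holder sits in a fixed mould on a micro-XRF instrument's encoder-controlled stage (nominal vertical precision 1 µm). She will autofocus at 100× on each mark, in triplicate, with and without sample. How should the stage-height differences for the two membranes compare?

The thicker membrane should give about twice the stage-height difference of the thinner one, roughly 160 µm against 80 µm.

Inserting a membrane raises the pen mark by the membrane's thickness, and the stage must move by the same distance to restore focus. The foil and acrylic are present in both readings, so their thicknesses cancel. Because the mark is on top and viewed through air, no refractive-index correction is needed.

Could the stage or printed holder distort the result? Any fixed error in the holder's height or tilt also cancels when the same mark is measured at the same position, and the mould keeps that position consistent. Reseating and autofocus might contribute roughly a few micrometres of scatter, which is small beside the 80 µm separation. An encoder scale error would have to be implausibly large to matter: even 1% would shift the readings by only 0.8 and 1.6 µm, leaving their ratio unchanged.

The averaged differences can be read directly as wet thicknesses, in a ratio close to 2:1.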